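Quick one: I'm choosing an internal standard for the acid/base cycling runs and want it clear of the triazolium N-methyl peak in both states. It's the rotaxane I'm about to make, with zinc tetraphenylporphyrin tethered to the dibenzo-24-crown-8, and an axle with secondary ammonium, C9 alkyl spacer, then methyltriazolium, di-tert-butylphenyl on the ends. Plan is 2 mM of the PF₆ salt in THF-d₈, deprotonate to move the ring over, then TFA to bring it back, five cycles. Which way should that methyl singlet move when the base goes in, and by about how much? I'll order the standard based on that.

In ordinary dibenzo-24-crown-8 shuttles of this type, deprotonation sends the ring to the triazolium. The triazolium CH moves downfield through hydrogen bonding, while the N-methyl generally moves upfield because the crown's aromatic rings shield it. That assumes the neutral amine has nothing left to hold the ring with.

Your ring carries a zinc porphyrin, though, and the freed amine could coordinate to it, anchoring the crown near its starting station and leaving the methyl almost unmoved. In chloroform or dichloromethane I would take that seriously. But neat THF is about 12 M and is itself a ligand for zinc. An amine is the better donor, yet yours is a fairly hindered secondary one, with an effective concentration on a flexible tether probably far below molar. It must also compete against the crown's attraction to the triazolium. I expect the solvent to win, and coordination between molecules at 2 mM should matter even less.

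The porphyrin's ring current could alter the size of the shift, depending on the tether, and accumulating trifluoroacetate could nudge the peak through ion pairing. Ion pairing just calls for some margin, but could the ring current change the sign as well? It is much stronger than that of the crown's benzene rings, and a C9 chain can fold. If the porphyrin already covers the triazolium before base goes in, shuttling could take shielding away.

Reasoning gets me only as far as that possibility, and the rest comes from a small amount of experimental data. When the crown carries a tethered zinc porphyrin, the methyl moves downfield on deprotonation by about 0.6 ppm, in THF as well as dichloromethane. The likely explanation, resting mainly on calculations, is that the protonated form is tightly folded and loosens on switching. I trust the direction more than the exact size.

Your five cycles wouldn't expose a mistaken assignment. If you looked upfield and picked a crown signal there, it too could appear with base and vanish with TFA every time, while the real methyl sat on the other side, perhaps under your standard.

So plan for roughly 0.6 ppm downfield, reversing with TFA. I'd order tetrakis(trimethylsilyl)silane, whose singlet near 0.2 ppm should be well clear of both positions, and identify the methyl by HSQC in each state on the first cycle.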